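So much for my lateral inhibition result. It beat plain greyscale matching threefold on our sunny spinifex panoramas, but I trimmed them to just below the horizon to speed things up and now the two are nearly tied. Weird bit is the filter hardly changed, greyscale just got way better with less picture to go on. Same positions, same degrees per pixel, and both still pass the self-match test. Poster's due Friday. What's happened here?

Most likely the crop removed broad brightness patterns that were handicapping greyscale matching. Lateral inhibition already suppresses those, so it had little to gain. The culprit depends on which part you removed.

1. If you cut the sky, suspect its brightness. Contrast between sky and vegetation can dominate pixel differences, so greyscale lines up nearby silhouettes, which shift most as you move. Set the sky to zero in the full stored and test images, keeping other intensities, check that this reduces the contrast, and rerun. This also removes the sun and sky gradient, so check whether the wrong headings lined up the two suns.

2. If you cut the ground, suspect shadows, bright sand and nearby tussocks, which change greatly over short distances. Match on the discarded strip alone, where greyscale should make similar mistakes.

3. Either way, exposure changes could contribute. Normalise each full image to zero mean and unit variance, and see whether greyscale recovers.

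The quickest check is to take a few failed pairs and plot, row by row, the error at the true heading minus that at the chosen one. The offending rows will be strongly positive. Self-matching cannot reveal this, because identical images share their lighting and viewpoint.

You still have a poster. Show both methods with both crops, and say that lateral inhibition made matching robust to the crop, while plain greyscale needed the right one. That holds even if you haven't pinned down the cause by Friday. Add greyscale with the sky zeroed, and only claim that the filter beats pixel matching if it beats that too.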